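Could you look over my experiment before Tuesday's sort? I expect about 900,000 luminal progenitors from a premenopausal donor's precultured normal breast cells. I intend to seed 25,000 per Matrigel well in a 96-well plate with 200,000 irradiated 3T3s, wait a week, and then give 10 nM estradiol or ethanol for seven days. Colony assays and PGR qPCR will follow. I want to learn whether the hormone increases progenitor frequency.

Omit the 3T3s from your gels and increase seeding to 50,000 progenitors, which should maintain themselves at that density. Feeders drive up the ethanol baseline, so a possible doubling with estradiol could look negligible. Use them only when scoring colonies.

Extend your qPCR to cover GREB1, H19 and ESR1 alongside PGR at 24 hours, adding day seven if cells allow. PGR induction is typical, but its absence, even with unchanged TFF1, shouldn't condemn a culture.

Outcomes vary across groups, so confirm that your ethanol wells remain viable and close to input frequency.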